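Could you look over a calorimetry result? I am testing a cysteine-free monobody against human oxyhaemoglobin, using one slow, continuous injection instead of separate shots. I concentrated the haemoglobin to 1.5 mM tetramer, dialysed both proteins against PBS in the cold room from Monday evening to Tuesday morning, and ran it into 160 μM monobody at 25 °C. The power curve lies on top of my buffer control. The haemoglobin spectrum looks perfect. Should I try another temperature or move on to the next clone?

Remake the samples first. Millimolar oxyhaemoglobin left overnight without reductant can give a false negative, even in the cold, however you inject it. Autoxidation probably damages the binding surfaces through superoxide and peroxide. Your spectrum reports on the haem and cannot exclude this.

1. Start with fresh batches of both proteins, because adding reductant now may not reverse the damage.
2. Dialyse them overnight at 4 °C against PBS containing fresh 1 mM β-mercaptoethanol (70 μL per litre).
3. Repeat the run and subtract an identical injection of haemoglobin into dialysate, since tetramer dissociation produces its own heat.
4. Cross-check by gel-filtering fresh proteins into one buffer and promptly titrating 600–800 μM monobody into 20–40 μM haemoglobin. Subtract a monobody-into-buffer blank.

The evidence for this precaution is narrow and the oxidation is inferred, so test a known binder against the old and protected haemoglobin. Binding only to the protected sample implicates handling. If your monobody still gives nothing, vary the temperature, then try a pull-down before dropping the clone.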